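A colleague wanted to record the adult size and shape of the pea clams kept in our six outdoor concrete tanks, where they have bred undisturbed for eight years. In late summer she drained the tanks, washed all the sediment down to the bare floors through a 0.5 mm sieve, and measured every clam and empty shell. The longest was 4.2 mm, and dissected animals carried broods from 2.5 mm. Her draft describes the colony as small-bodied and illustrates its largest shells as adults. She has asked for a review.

Size records like these arise in two stages: the animals grow to a range of lengths, and the collecting method then determines which of them reach the microscope. With burrowing bivalves, that second stage can cut off the top of the range. Shallow or small samples may repeatedly miss large individuals that are buried deeply, scarce or clustered. Because growth can continue after breeding begins, even a collection full of mature animals may then give the wrong idea of final size and shape.

In this case, all the sediment went through the sieve, down to a concrete floor. There was no deeper layer or unvisited patch where a large clam could remain. The colony has also had many generations in which to produce full-grown animals. Her ordinary reading of the measurements is right, and she can complete the report in the usual way.

1. State the tank dimensions, collection date and mesh, and say that the entire contents were processed, so readers know that this was a census.
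2. Check the measuring scale against a stage micrometer, and remeasure the longest shells to catch any recording errors.
3. Plot the length distribution for each tank, keeping live clams and empty shells apart because the empty ones accumulated over several years.
4. Plot height/length and width/length against length, and describe adult form from the largest intact animals. Add a picture of a juvenile to help with later identification.
5. Report the maximum of 4.2 mm and the smallest brooding length of 2.5 mm as separate figures, since they describe different things.
6. Keep the conclusion attached to this colony and its rearing conditions, as the draft already does.

I recommend accepting the description. It needs neither additional sampling nor a warning about uncollected larger adults.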